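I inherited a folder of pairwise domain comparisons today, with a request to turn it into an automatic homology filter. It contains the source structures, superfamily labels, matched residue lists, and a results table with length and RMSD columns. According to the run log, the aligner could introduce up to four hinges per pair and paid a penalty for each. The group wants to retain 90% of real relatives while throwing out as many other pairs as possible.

That table describes structures after bending. My negatives will contain ordinary helices and hairpins that can be swung into agreement, so their RMSDs will look too good. Does the hinge penalty save me? No, because any accepted hinge can still erase a difference in arrangement.

What I need from the aligner is its pairing. I'll pull those N Cα pairs from the source structures, subtract each set's centroid, and run one Kabsch fit across everything. My feature will be the square root of the mean squared residual distance. I must switch off automatic pruning, or I'll lose the mismatches I want to detect.

Next I'll tune m and a ceiling on RMSD − mN for maximum rejection at 90% sensitivity.

If my new RMSDs aren't generally higher over the same residues, I'll suspect a bug. I don't know how much classification will improve, so I'll compare true negative rates for both versions on unseen superfamilies, with hard and random negatives tallied apart. Strongly hinged relatives need inspection, and I can't promise rejection of unrelated domains sharing a fold.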